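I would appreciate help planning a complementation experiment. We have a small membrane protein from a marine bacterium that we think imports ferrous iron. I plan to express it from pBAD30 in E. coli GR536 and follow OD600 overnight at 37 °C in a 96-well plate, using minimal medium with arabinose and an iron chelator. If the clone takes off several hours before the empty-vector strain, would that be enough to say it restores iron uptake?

No, because an irrelevant gene could also get a head start. GR536 harbours prophage ϕ80, and empty pBAD30 promotes early lysis in it. An unrelated insert can lessen that lysis, which looks like improved growth.

Above all, change your negative controls. Use GR536 without a plasmid, together with pBAD30 that either carries an unrelated insert or has its cloning site deleted. Either plasmid reduces lysis in iron-restricted medium at 37 °C, though some may remain. An inactive mutant of your protein would be a valuable addition.

Inoculate these and your clone at matched densities into your chelated medium and an iron-replete version. Keep arabinose the same throughout and leave out antibiotic, so that every strain sees the same conditions. Read about every six minutes, and plot OD600 on a linear scale to reveal stalls or dips below about 0.25.

An advantage over empty vector alone, or an equal advantage when iron is plentiful, does not establish rescue. Claim complementation only if your clone outgrows the new controls specifically when iron is scarce, and measure uptake before calling it an importer.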